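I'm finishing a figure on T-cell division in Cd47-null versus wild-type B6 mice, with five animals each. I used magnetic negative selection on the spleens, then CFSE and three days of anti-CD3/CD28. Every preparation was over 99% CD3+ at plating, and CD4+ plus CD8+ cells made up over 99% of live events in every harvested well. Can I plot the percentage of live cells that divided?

Yes, plot that percentage and describe it as T-cell division. It would be misleading if immature NK cells had slipped past CD49b, CD11b and B220 depletion and multiplied in culture, which is a particular risk with CD47-null spleens. Your cultures were almost entirely T cells at both ends in both genotypes, so other cells could move the divided fraction by no more than about one percentage point.

Keep your existing counts and live-cell gate. Define undivided cells using unstimulated controls, show one point per mouse, and compare the groups as usual.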